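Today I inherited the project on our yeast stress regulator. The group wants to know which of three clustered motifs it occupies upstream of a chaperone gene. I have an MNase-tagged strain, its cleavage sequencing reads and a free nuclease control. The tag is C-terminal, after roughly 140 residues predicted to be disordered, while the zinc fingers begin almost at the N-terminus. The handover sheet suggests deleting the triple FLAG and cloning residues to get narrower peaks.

I should leave the full linker of about 33 residues alone and put my cloning effort into an N-terminal fusion. The effective tether runs all the way from the zinc fingers to MNase, and most of it is the protein's own tail. Removing a couple of dozen residues would leave nearly all that slack, so I would expect much the same peaks. The FLAG and cloning residues also provide reach, which I could need at the other end.

My first check on the new strain will be calcium-dependent smearing of genomic DNA. An abundant factor should show it by about 2.5 minutes, when free MNase has barely started. For sequencing I will sample at 10 to 60 seconds, since longer digestion adds background.

After normalising both libraries and subtracting the control, I will average oriented, isolated motifs. One occupied site can produce several peaks, so I need that profile, plus individual motif mutations, to read the cluster.

This linker advice rests on only a few factors. If anyone still wants the deletion, I will test it beside the intact construct.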